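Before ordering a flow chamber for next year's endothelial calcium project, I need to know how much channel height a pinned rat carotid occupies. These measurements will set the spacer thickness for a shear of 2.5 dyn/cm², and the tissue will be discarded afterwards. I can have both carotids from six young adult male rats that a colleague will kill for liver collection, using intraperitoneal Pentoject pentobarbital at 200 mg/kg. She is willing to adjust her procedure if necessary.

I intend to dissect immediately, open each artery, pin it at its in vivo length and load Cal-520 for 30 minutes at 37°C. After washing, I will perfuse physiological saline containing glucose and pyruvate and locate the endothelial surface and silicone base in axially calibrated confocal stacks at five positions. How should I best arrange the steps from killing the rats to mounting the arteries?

The number I need is the distance from the silicone to the endothelial surface, so the method of killing matters only if it changes that distance. A pentobarbital overdose can relax vascular smooth muscle, and the drug or its solvents might disturb endothelial calcium signalling. But these arteries will supply no calcium responses. Cal-520 only has to mark a surface, and a cell that signals abnormally still marks the same place.

Could relaxation alter the height? In an intact vessel, tone changes both diameter and wall thickness. Once the artery is opened and pinned, its nearly incompressible wall has a thickness set mainly by the length and width at which I hold it. Loading, washing and perfusion will also remove much of the drug. Local irritation from the injection is in the abdomen, far from the carotids, and immediate dissection into physiological saline leaves little opportunity for swelling. Even a lost patch of endothelium would remove only a micrometre or two from a wall tens of micrometres thick.

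For a given flow in a wide channel, shear varies inversely with the square of the gap, so a 5% error in the gap gives about a 10% error in shear. Refractive mismatch could distort depths by that much, but my stacks are axially calibrated. Any space beneath the tissue is included because I measure from the silicone, as it should be, since it also takes up channel height. Five positions per artery will show unevenness, and six rats will show variation between animals. Small remaining differences can be absorbed next year by adjusting the flow.

I see no reason to ask my colleague to change her procedure, and I am confident that this tissue is adequate for choosing a spacer. She can give the pentobarbital as usual and confirm death, and I will take both carotids while she collects the liver. I will then open, pin, load, wash and image them as planned.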